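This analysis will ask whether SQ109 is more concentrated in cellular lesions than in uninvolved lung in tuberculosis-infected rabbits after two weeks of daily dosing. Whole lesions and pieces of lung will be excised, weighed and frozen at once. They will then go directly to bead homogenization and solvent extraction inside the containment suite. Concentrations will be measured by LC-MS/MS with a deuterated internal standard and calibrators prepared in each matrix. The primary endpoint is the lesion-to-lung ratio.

Concentrations will be analyzed as measured. Tissue-specific correction becomes necessary when SQ109 is measured in regions laser-captured from γ-irradiated frozen sections of infected rabbit lung. Those readings fall further below homogenates in lesions than in uninvolved lung, which distorts the ratio about fourfold. Here every sample is itself a homogenate of promptly frozen tissue, the very reference to which captured values would be scaled, so there is no such gap to correct.

1. Each run will be accepted on the usual calibration and quality control criteria.
2. Each sample will be read against its own matrix curve and converted to nanograms per gram using its weight and dilution.
3. Log concentrations will be averaged by tissue within each rabbit, because lesions from one animal are not independent.
4. The lung mean will be subtracted from the lesion mean, and these differences will be averaged across rabbits and back-transformed.

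We will report the geometric mean ratio with its 95% confidence interval, and conclude that lesions hold the higher concentration if the interval lies above one.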